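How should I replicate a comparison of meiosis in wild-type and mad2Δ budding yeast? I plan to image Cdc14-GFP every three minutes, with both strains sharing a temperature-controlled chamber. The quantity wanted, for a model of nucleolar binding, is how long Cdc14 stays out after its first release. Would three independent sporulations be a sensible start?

Temperature drift is the obvious concern, but the shared chamber exposes both strains equally. Your design does resemble those in which a marker stands in for a stage in an unfamiliar background, and so sweeps in other stages. Indeed, mad2Δ cells often release Cdc14 before kinetochores split at metaphase I, so timing anaphase I requires bulk Rec8 loss, with their slow approach to metaphase measured separately.

That error requires inferring a stage from the marker, however, and you infer none. Your model needs the release itself, whenever it occurs.

Go ahead with Cdc14-GFP. Start with three independent sporulations, each including both strains. Measure exit to return in each cell, take each strain's median per sporulation, and compare those paired medians, adding replicates if their spread demands it.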